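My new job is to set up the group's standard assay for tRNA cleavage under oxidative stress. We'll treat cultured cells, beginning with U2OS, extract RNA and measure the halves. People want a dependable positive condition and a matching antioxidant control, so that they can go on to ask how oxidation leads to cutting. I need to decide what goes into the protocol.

The usual move is to grab arsenite or peroxide and call either one oxidative stress, but neither delivers what we need in U2OS cells. Two hours of 1 mM peroxide yields hardly any halves, or none. Two hours of 500 µM sodium arsenite yields halves that N-acetylcysteine (NAC) fails to reduce. I'd be handing everyone either a blank lane or a response that likely has a cause other than oxidation.

Menadione fits the request. At 100 µM for the same period, it outproduces arsenite, and 5 mM NAC wipes out the signal. That choice matters more than anything else I'll write down.

Still, groups don't all see the same thing, and I want our protocol to rest on our own cells. First I'll seed enough wells for nine conditions. Eight will cover vehicle and the three agents at those doses, each with and without NAC. The ninth will get menadione and an antioxidant that has no thiol. It can't be ascorbate, since ascorbate and menadione together produce peroxide. At 2 hours I'll measure viability and harvest RNA. Then I'll run a northern and probe for 5′ tRNA-Gly-GCC halves.

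Why bother with the ninth? Oxidation is the likeliest reason menadione works, but the drug might instead bond directly to cysteines in the RNase inhibitor RNH1, and NAC might just be mopping it up. I'll write "oxidation-driven" only if both antioxidants stop the cutting.

Should I try a cocktail? Adding either of the other agents to arsenite raises its yield, but the menadione mixture does no better than menadione alone, and the peroxide mixture brings extra bands. I'll keep to one agent.

If the cells die or the lanes surprise me, I'll retune dose and exposure and pick from what I see. Anyone changing cell line will repeat the comparison. Otherwise, our standard will be 100 µM menadione for 2 hours, with 5 mM NAC added for the control.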